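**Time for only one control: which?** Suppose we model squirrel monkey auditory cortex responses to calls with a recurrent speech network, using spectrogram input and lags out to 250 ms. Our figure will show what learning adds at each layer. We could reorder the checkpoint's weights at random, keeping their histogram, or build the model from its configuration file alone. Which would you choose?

**Best answer:** Keeping the histogram matches your control to the end of the process whose effect you want to measure. But parts that have been adjusted together can work worse in a random order than parts never adjusted at all.

A checkpoint's weights are typically larger than the starting ones, and reordering them probably pushes units to their output limits. Detail about the calls that an untrained network would transmit can vanish, and your figure would present that loss as something learning added.

Build from the configuration, with default initialization and several seeds. Leave out the saved normalization statistics, but retain the fixed preprocessing. As a cheap check, regress the responses on the network's own spectrogram with the same 250 ms of lags. The first untrained layers should score about the same. If they do, plot trained minus re-initialized for each layer.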